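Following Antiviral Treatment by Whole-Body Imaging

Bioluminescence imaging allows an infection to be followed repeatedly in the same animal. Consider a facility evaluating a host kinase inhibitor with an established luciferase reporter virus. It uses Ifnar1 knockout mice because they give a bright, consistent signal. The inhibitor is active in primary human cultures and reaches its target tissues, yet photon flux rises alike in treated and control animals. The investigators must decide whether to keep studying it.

The defect that makes these mice easy to image can also disable a treatment. Host-directed drugs may require interferon signaling even when their targets appear unrelated, and these animals have no functional type I receptor. Additional imaging cannot recover an effect the host is unable to produce.

Before rejecting the inhibitor, test it against vehicle in marrow-derived macrophages from the imaging strain and background-matched wild-type mice. Keep conditions identical and concentrations nontoxic. Measure viral RNA and infectious titer, confirming that wild-type cultures support measurable replication. Express inhibition for each genotype as log10(vehicle titer / treated titer), and test for an interaction between genotype and treatment.

Loss of activity in the knockout cells alone makes the imaging result inconclusive and calls for an interferon-competent efficacy system. Activity in both genotypes supports the negative finding, while activity in neither suggests cell-type specificity.

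How often such dependence occurs is poorly known, so it must be checked for each compound. Finding it warrants further investigation but does not demonstrate efficacy in animals.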